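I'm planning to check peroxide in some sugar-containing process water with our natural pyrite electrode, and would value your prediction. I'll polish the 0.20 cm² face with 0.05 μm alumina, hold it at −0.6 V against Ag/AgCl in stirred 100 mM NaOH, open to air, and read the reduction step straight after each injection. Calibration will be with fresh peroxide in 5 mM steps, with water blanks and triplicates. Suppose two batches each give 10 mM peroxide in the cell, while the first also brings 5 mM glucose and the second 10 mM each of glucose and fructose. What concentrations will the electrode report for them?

At −0.6 V the signal comes from peroxide reduction. Glucose and fructose are not appreciably reduced there, and their electrochemical oxidation would need a much more positive potential, so neither should contribute current.

Could they consume the peroxide first? Reducing sugars do react with alkaline peroxide, but at room temperature and these concentrations, appreciable loss should take roughly tens of minutes or longer. They meet the alkali only on injection, and you read within seconds, so very little will be gone. Even 20 mM total sugar takes up only enough hydroxide to lower the pH by about 0.1 unit, and it barely changes the viscosity. Dissolved oxygen is reduced too, but at roughly 0.25 mM it gives a steady background shared by the standards and blanks, which drops out of the step height.

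I expect the electrode to report about 10 mM for both batches, with any difference between them within your ordinary replicate scatter.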